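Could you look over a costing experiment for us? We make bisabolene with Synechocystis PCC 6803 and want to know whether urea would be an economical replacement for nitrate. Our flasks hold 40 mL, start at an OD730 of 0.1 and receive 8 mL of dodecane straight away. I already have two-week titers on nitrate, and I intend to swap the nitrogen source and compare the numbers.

The bisabolene in your vials reflects both how the cells grew on their nitrogen source and how they coped with dodecane. Those effects can interact. In Cyanothece PCC 7425, an overlay tolerated on nitrate sets back thin urea cultures enough to outweigh the benefit of early capture. A straight swap could therefore blame urea for a partly avoidable loss. That evidence comes from another organism, so check yours as follows.

1. Wash the inoculum twice without nitrate, and match nitrogen by supplying 2 mM nitrate for each 1 mM urea.
2. On each medium, give three flasks dodecane at inoculation, three at 72 hours and three none.
3. Divide growth under solvent by growth without it on the same medium. Ratios clearly below one indicate inhibition.
4. Add the bisabolene remaining in the overlay to that removed during sampling, and divide by 0.040 L.

Cost each medium using its highest-titer schedule. If the urea cultures prove sensitive, start with the three-day wait, and try waiting longer or inoculating more densely if inhibition remains. If they are unaffected, keep your present timing.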